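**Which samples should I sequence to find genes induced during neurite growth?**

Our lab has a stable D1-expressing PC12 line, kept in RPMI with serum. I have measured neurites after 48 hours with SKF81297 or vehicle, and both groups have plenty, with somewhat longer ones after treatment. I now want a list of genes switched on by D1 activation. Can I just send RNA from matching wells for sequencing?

**Best answer:** That list could miss many D1 targets, because your vehicle cells are probably already responding to their own dopamine. Stable lines keep doing this. Start fresh cultures under 10 µM haloperidol, ideally from transduction, and keep this blocker through plating. Next day, wash it away thoroughly. Compare reserpine plus SKF81297 against reserpine plus vehicle for 48 hours, with each drug at 10 µM. Reserpine depletes the dopamine that would otherwise restart outgrowth. The evidence covers neurites in one line, so verify quiet controls and restored outgrowth before sequencing.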